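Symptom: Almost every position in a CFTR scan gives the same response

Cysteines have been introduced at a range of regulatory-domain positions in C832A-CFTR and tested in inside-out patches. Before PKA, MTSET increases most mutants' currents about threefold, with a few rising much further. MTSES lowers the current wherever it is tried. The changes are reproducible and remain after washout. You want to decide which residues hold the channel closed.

This pattern arises when the construct shared by all the mutants responds to the reagents. C832A still carries other native cysteines, although the targets responsible are unknown. Expect cytoplasmic MTSET to increase its current two- to threefold, both before and after PKA, and 50 µM MTSES to inhibit it strongly and irreversibly. Persistence through washout therefore cannot tie an effect to your site.

1. Record C832A with no added cysteine. This matters most, because every mutant must be judged against it. The evidence is thin, especially for MTSES, and other labs' results are mixed, so verify both effects locally.
2. Stop using MTSES on these mutants. Normalizing to a badly inhibited control is unreliable. For negative charge, validate aspartate or glutamate substitutions, or a cysteine-free background shown to tolerate the reagent.
3. Give parent and mutants identical treatment. Begin with at least three minutes in 1 mM ATP without PKA. Add 50 µM MTSET until the current levels off, and see whether a higher concentration adds more. Wash in ATP, then record the plateau in 75 nM PKA.
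4. Subtract leak and obtain the fold increase, F = I(after MTSET)/I(ATP alone), and the activated fraction, A = I(after MTSET)/I(after subsequent PKA). Give both, since small baselines make F noisy and general potentiation should largely cancel in A.
5. Retain only sites whose F is significantly higher than the parent's. Ten- to twentyfold is a rough guide to a responsive site, but should not be used as a threshold.
6. In fresh patches, add MTSET after PKA. Extra stimulation confined to the unphosphorylated state favors relief of inhibition, without excluding direct stimulation.
7. Substitute alanine to test the native side chain, because an adduct may merely disturb its neighbors, and cysteine may preserve inhibition that alanine disrupts.
8. Substitute lysine to imitate the adduct, and look for activity without PKA. Activation need not reflect charge, since even exchanging arginine for lysine can relieve inhibition.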